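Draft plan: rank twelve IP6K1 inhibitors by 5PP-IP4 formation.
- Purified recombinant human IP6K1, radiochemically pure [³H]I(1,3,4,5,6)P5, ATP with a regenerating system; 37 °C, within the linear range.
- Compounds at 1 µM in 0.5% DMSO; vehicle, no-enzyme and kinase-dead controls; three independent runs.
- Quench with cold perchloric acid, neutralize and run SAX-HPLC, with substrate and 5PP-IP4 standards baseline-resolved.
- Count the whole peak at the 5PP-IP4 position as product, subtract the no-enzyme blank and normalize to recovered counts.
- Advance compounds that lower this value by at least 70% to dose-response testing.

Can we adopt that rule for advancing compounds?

A 70% drop at 1 µM corresponds to an IC50 of about 0.4 µM or better under your conditions, assuming an ordinary inhibition curve. That is a reasonable bar for earning a dose-response experiment, provided the remaining 30% of the signal can be measured. If, for illustration, you load 50,000 counts and the vehicle reaction converts a tenth, you are distinguishing 5,000 counts from 1,500. Counting error on the smaller number is around 3%, tiny beside the difference.

The substrate would be roughly ten times more abundant than the product, so a little tailing or contamination could matter. But your label is pure, the standards are baseline-resolved, and the no-enzyme blank removes what background remains. The kinase-dead control covers a copurifying activity. Pyrophosphates can hydrolyze in acid, but that is slow in the cold, and a similar fractional loss in every tube cancels against vehicle. Normalizing to recovered counts handles differences in overall recovery.

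Could the peak misrepresent activity? An elution position does not prove that every molecule is the 5-isomer, and another PP-IP4 could run with it. However, that material would still be made by IP6K1 from your substrate, so its disappearance still reports inhibition. Resolving isomers would matter for a structural claim, but is unlikely to change which compounds deserve a curve. Further phosphorylation could remove some product, though in the linear range the remaining IP5 greatly outnumbers it, keeping that loss small.

A compound might also inhibit the regenerating enzyme. With ATP at the usual millimolar level and only modest turnover, though, losing regeneration could hardly produce a 70% fall. DMSO is matched by the vehicle control. Very potent compounds may bunch together near complete inhibition, but they all advance and the curves will separate them. A compound near the cutoff could fall on either side, as with any threshold, and three independent runs are a proportionate defense.

Yes, adopt the rule as written.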